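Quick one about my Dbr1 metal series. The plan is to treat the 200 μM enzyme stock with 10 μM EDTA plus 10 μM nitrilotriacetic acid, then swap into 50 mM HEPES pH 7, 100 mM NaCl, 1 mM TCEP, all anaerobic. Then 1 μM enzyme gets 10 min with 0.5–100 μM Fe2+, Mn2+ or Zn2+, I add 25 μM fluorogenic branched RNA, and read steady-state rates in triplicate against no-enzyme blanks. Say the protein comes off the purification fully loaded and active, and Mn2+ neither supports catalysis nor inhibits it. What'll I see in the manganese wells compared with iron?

I'll start by counting what the chelators can hold. EDTA and nitrilotriacetic acid total 20 μM, and each binds at most one metal ion. The enzyme is at 200 μM, so with two sites filled it carries about 400 μM metal. Even perfect chelation removes only 5% of that metal, disabling at most about 10% of the enzyme. Buffer exchange then removes the chelators while the tightly bound metal stays with the protein.

I wonder whether anything else finishes the stripping. HEPES and NaCl bind these metals poorly, TCEP is too weak a ligand to be likely to empty the sites, and anaerobic handling preserves the active ferrous state. Trace metal could refill vacancies, but that hardly matters when so few exist. The no-enzyme blanks cannot reveal retained metal.

I also notice that 25 μM RNA allows only 25 turnovers at 1 μM enzyme. At a rough rate of one or a few per second, the substrate could be gone before a plate reader starts, making wells look alike for a second reason.

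So I expect the manganese wells to be nearly as active as the iron wells, roughly 90% or more, and flat from 0.5 to 100 μM. Iron might add a little by refilling vacancies. The apparent manganese activity would come from the original metal. I'd strip with millimolar chelator in clear excess, exchange into metal-free buffer, and confirm metal loss by ICP-MS and near-zero activity without added metal. Then I'd repeat the series at low nanomolar enzyme.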